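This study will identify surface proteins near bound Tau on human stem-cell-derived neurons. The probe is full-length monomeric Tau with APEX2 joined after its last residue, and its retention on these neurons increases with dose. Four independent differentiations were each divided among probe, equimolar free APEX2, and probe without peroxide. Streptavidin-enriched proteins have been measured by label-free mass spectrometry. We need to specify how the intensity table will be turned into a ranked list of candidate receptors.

Proceed with a standard paired enrichment analysis of the probe against free APEX2. Tag placement threatens this kind of search when a bulky enzyme occupies Tau's N-terminus, where it can abolish cell binding, apparently by masking a binding region. Our enzyme is at the C-terminus and the probe binds these neurons, so no further construct is needed.

1. Filter identifications at a 1% false discovery rate, and remove decoys and common contaminants.
2. Inspect sample quality, including the recovery of endogenously biotinylated carboxylases, which indicates whether streptavidin capture was consistent.
3. Retain proteins quantified in at least three of the four probe samples. Convert intensities to log2 values and normalize to the carboxylases, since total labeling is expected to differ between conditions.
4. For each protein and differentiation, calculate enrichment = log2 probe intensity − log2 free APEX2 intensity. List proteins detected only with the probe separately, because their ratios are undefined.
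5. Apply a moderated paired test with Benjamini-Hochberg correction. Call a protein enriched when its mean increase is at least twofold and its adjusted p value is below 0.05.
6. Remove proteins recovered at similar levels without peroxide, as their capture does not depend on the labeling reaction.
7. Keep proteins with an annotated extracellular portion, and rank them by enrichment and consistency across differentiations.
8. Test leading candidates by co-immunoprecipitation with enzyme-free Tau, binding to purified ectodomains, and knockdown followed by a Tau uptake assay. Include a heparin condition in the uptake assay, since dependence on heparan sulfate varies among cell types.

The report will give effect sizes and adjusted p values for all tested proteins. Enrichment shows proximity to bound Tau, so the word receptor will be reserved for candidates supported by the follow-up assays. Conclusions will apply to monomeric Tau, as fibrils may use different partners.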